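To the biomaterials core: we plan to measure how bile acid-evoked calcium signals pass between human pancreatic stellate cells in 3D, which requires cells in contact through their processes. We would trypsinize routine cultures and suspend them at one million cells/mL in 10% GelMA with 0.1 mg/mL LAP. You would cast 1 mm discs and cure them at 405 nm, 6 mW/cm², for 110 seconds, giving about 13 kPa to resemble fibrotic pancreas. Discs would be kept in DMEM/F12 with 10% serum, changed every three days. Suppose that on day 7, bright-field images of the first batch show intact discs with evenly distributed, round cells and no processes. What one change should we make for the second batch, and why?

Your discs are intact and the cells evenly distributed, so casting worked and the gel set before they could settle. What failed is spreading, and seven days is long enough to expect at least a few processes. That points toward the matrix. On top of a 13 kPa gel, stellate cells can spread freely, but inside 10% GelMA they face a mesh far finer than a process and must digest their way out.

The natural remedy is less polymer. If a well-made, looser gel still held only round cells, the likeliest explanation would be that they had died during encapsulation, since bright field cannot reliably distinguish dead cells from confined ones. That applies just as much to the discs you already have, so before giving up stiffness I should ask whether anything shows these cells are alive. Nothing does. Illuminated LAP produces radicals that can attack cells as well as methacryloyl groups, and using less polymer would not remove them.

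Reasoning identifies this as a risk but cannot give its size, since many cell types tolerate such a cure. Limited experimental evidence on pancreatic stellate cells suggests the rest: they often die even at these low doses, whereas protected cells can form networks in 10% GelMA within about a week. I therefore read the roundness as probable photochemical injury.

The gel still needs its radicals to set, which argues for strengthening the cells' own defenses and washing away any free antioxidant. N-acetylcysteine suits this because it is a scavenger that also feeds glutathione synthesis.

Make your one change a two-hour pretreatment at 37 °C in medium containing 5 mM pH-neutral N-acetylcysteine, followed by three PBS washes just before harvest. Keep the gel and cure as they are. A live/dead stain on an existing disc will test this reading before you commit more cells. Some death will remain, but I am fairly confident that you will get the contacts your calcium measurements need.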